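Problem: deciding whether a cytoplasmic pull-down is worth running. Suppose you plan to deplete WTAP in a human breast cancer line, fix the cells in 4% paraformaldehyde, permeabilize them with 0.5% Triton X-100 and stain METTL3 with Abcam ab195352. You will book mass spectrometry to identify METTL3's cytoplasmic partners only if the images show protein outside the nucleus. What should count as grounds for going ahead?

The detail that matters is the catalog number. In cultured cells prepared this way, ab195352 stains nuclear METTL3 but gives little or no cytoplasmic signal, even when WTAP depletion moves the protein there. It passes knockdown validation and detects both pools on western blots, so routine checks give no warning. You could cancel the pull-down with your bait sitting in the cytoplasm.

Remedy:

1. Stain control and WTAP-depleted cells with Proteintech 15073-1-AP at 1:100, which detects METTL3 in both compartments.
2. Include METTL3-depleted cells, and accept cytoplasmic fluorescence only if it drops in them.
3. Blot nuclear and cytoplasmic fractions, using a nuclear marker to check that the cytoplasmic fraction is clean. Your ab195352 is suitable for this step.
4. If you can express Myc-tagged METTL3, confirm its location with anti-Myc.

A clear band in a clean cytoplasmic fraction overrules a blank image. Book the mass spectrometry if 15073-1-AP shows a knockdown-sensitive cytoplasmic pool and the blot supports it.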